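Dear colleague,

Serine 94 of the gene regulator YAP is often changed to alanine to ask whether a response needs its partner TEAD. Unfortunately, another partner, SRF, is affected by the same change, and TEAD can be declared essential by mistake. Depleting TEAD itself asks the question more cleanly.

Enzymologists have a similar trouble when they borrow the boundaries of a polymerase loop deletion. The cut can carry off a neighbouring hinge that holds DNA, making the loop seem vital. A slightly smaller cut leaves the enzyme active. Both tools reach further than their users intend, which brings me to your project.

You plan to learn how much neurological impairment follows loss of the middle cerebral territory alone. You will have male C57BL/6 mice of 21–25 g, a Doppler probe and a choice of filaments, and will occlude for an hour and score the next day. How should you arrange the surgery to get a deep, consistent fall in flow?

You will be tempted to close the common carotid, but it is shared, just as YAP's binding surface is. About half of these mice need it to fill the posterior cerebral artery. Closing it can add hippocampal and thalamic infarcts, roughly doubling the lesion, and you would attribute the worse scores to your chosen territory. A long filament coating is like the oversized deletion, reaching far enough to block the posterior artery's origin.

Keep the common and internal carotids open throughout, controlling bleeding with sutures on the external carotid stump. Insert a 0.23 mm filament coated for just 1.5 mm. Here a narrower intervention isn't sufficient by itself, because collateral flow weakens the ischemia, so also tie the pterygopalatine artery and release it at 60 minutes. Aim for a Doppler drop exceeding 80%. Results elsewhere have been mixed, so please examine the hippocampus and thalamus in your first animals, and if either is infarcted, recheck the coating length and carotid patency.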